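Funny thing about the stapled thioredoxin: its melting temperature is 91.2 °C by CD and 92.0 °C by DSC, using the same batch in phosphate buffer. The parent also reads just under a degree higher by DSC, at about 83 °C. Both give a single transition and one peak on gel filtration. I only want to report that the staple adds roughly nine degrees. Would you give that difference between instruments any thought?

No, a difference of under a degree is normal. CD follows secondary structure while DSC follows heat uptake, and small differences in temperature calibration, scan rate and baseline fitting easily produce that much. Your parent shows the same offset, so it cancels when you compare the proteins within each method.

You could write, "The staple raised the melting temperature by approximately 9 °C, as measured by both CD and DSC." Give all four values with the buffer, protein concentrations and scan rates, and call them apparent melting temperatures if you haven't checked that unfolding is reversible.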